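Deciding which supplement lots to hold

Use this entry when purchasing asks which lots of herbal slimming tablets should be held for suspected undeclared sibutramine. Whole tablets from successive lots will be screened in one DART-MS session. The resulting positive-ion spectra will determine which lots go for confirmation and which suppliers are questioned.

Each spectrum arises as hot gas releases compounds from the tablet, together with anything earlier samples left in the interface. A bare tablet can crack and leave carryover about as strong as its own signal, so one adulterated lot could implicate the next supplier.

1. Fold a 7 cm disc of 80 g/m² filter paper in half twice, seat the tablet in the tip and clamp the cone closed. This prevents visible contamination and heat damage.
2. Fix the tip on the gas axis so that the stream reaches the sample. Use 300 °C, a 350 V grid and 30 seconds.
3. Measure empty cones before and afterwards, and inspect tablet and interface, to separate this lot's ions from leftovers. If you see carryover, residue or scorching, clean and repeat, trying lower heat first.
4. Use a more sensitive method if a suspect lot shows nothing, since the cone can cost up to about two-thirds of the signal-to-noise.
5. Hold every lot that shows the target between clean blanks, and send it for confirmation.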